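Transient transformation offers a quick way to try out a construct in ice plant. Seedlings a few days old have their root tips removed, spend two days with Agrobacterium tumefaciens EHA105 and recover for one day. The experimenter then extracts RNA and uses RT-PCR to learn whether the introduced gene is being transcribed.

**Question 1. Should the RNA come from the organ that was wounded?**

No, it should come from the cotyledons, where this strain gives most of its expression. Roots show no GUS staining, so sampling them invites a false negative, and including them probably dilutes the transcript. Cut off the cotyledons, blot them and freeze them straight away. Pool n = target mass / mass per cotyledon pair, keeping below column capacity.

**Question 2. Is there still any point in removing the root tip?**

Yes, because wounding moderately increases the share of seedlings that express. How often transformation succeeds and where it shows up are separate matters. Wound compounds might stimulate the bacteria while tissue susceptibility sets the location, but that idea is untested.

**Question 3. How can you verify the choice of tissue?**

Stain a companion batch of whole seedlings given intron-containing GUS, and consult it if your cDNA yields only the plant reference despite sound no-RT and plasmid controls. The pattern has limited support, so map it afresh for another plant, strain or delivery method.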